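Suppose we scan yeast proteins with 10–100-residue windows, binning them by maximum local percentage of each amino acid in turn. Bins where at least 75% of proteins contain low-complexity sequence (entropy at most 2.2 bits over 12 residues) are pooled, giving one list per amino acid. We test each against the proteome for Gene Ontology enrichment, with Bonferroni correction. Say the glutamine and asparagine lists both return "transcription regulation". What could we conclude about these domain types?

Enrichment is measured on whole proteins, and each amino acid's list is built without excluding members of the others. This matters particularly for glutamine and asparagine, because yeast regulatory proteins often carry both kinds of tract, or a single mixed domain that qualifies twice. The two results may therefore count the same proteins.

A modest overlap would suffice. As a rough illustration, take two lists of 150 proteins, each containing 35 transcription regulators against 15 expected. If they share 45 proteins, including 25 regulators, each remainder contains 10 regulators among 105, which is background. Alternatively, glutamine-rich proteins could have a real association and lend it to the asparagine list through shared members. Overlap on this scale is plausible for this pair, and Bonferroni correction does nothing to address it.

The supported conclusion is that both lists are enriched for transcription regulators. Whether each domain type is independently associated with transcription cannot be judged yet. The enrichment should be repeated for glutamine-only, asparagine-only and shared proteins, also setting aside those on other lists, and fold enrichments should be compared because smaller lists lose power. Persistence in both exclusive sets would support two separate associations, whereas enrichment confined to the shared set would implicate proteins rich in both.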